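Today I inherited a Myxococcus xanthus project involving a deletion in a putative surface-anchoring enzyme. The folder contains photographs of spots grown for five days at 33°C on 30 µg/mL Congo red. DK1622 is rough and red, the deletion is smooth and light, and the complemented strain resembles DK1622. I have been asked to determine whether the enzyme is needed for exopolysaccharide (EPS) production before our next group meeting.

I need colony counts with and without Congo red first. Losing an anchoring enzyme could compromise the envelope, and 30 µg/mL may then be toxic. A light spot might simply contain fewer cells. Putting the gene back would cure that as well, so the complement cannot decide this for me.

I will plate tenfold dilutions on 1.5% agar, three replicates per condition. For each strain, I will divide CFU/mL on dye by CFU/mL on plain medium. The DK1622 ratio over the deletion's ratio is my fold sensitivity.

For EPS itself, I will pour two sets of 0.5% agar plates, one with 50 µg/mL calcofluor white and one with 20 µg/mL trypan blue. I can trust them only if growth is similar across strains and a known EPS-deficient strain stains poorly.

If both stains fade in the deletion, I can report reduced EPS. If only survival drops, I will report dye sensitivity with no detectable EPS loss, remembering that these qualitative plates could miss a modest change.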